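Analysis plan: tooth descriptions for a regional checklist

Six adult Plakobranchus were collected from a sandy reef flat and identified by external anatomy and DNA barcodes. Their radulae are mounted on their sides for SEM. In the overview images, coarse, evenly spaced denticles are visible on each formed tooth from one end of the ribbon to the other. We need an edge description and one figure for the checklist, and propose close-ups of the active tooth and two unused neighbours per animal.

The proposed close-ups are sufficient. Sampling a few adjacent teeth becomes misleading when denticles are fine and present on only some teeth, as can happen in Elysia. There, an apparently smooth active tooth may accompany denticulate teeth in the descending limb, and both limbs need close examination tooth by tooth.

In these specimens, the denticles are coarse and regular, and the overviews already show them throughout each ribbon. There is no apparently smooth edge to resolve, and further close-ups would not change the score.

We will therefore photograph the active tooth and two fully formed, unused neighbours in each animal, with the whole cutting edge in view. If one is dirty or broken, we will use the next intact tooth. We will record their positions, describe the tip and denticles, and score the radulae as denticulate. The figure will pair an overview with a representative close-up, each with a scale bar. The checklist will read "cutting edge with coarse, regular denticles", and identification will continue to rest on anatomy and barcodes.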